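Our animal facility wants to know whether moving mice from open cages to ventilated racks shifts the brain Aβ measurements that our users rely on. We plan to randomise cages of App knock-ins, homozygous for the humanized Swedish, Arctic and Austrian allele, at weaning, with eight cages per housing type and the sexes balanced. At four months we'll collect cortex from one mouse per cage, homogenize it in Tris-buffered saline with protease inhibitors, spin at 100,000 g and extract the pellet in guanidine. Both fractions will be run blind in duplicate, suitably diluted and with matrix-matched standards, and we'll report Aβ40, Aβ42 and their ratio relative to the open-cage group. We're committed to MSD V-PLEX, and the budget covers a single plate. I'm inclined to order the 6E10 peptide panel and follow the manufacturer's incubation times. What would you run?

Your preference is understandable, since the Arctic mutation alters the 4G8 epitope and leaves that of 6E10 intact. Does an intact epitope guarantee the better assay in cortex with little amyloid, though? Background, accessibility and the peptide forms present also matter, and a substitution need not abolish binding. Reasoning stops short of ranking the kits. What has been found experimentally in this line is that 4G8 appears more sensitive at this age, although the evidence is sparse and neither the cause nor the size of the advantage is established.

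I would spend the single plate on 4G8, with the manufacturer's timings, undiluted saline extracts and guanidine extracts at 1:20 against matched standards. Should a neighbouring laboratory have spare 6E10 wells, running the same pooled extract on both would check the ranking, as 6E10 may well be usable too. Any proportional under-reading of Arctic peptide should affect both housing groups equally, so report Aβ40, Aβ42 and their ratio relative to open cages as planned.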